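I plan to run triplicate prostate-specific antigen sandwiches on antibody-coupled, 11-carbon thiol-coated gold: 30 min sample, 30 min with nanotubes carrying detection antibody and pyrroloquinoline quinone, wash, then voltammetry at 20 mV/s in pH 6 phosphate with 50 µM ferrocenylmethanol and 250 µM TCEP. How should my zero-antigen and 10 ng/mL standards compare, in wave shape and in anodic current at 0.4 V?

The comparison depends on whether the mediator is regenerated during the scan. The electrode oxidises ferrocenylmethanol, TCEP reduces the pyrroloquinoline quinone (PQQ) on captured nanotubes, and reduced PQQ turns the ferrocenium back into ferrocenylmethanol. That cycle should run appreciably only where antigen has held the label on the surface.

My first concern would be that an 11-carbon monolayer with protein on top could block the electrode. It would largely prevent direct electron transfer to PQQ, and it strongly suppresses hydrophilic ions such as ferricyanide. Ferrocenylmethanol, however, is small, neutral and kinetically fast, and can exchange electrons at defects and through the film. Some broadening and a positive shift are plausible, but the film would have to push the wave, normally near 0.2 V against Ag/AgCl, up by roughly 0.2 V to spoil your reading. I think that is unlikely.

The other concern is that TCEP could reduce ferrocenium directly, making the blank catalytic too. To erase the contrast, this would have to happen within the few seconds spent crossing the wave. Ferrocenium is a mild one-electron oxidant, whereas phosphines favour two-electron chemistry, and TCEP is mostly protonated at pH 6. I would expect only a small background, with PQQ providing the efficient link between the two.

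Your zero-antigen standard should therefore show a small, ordinary ferrocenylmethanol wave, with both oxidation and return peaks, perhaps somewhat drawn out. At 0.4 V, assuming Ag/AgCl, its current should be on the diffusional tail, at a rough estimate a few µA/cm². The 10 ng/mL standard should give a more sigmoidal catalytic wave, with a weak or absent return peak and a clearly larger anodic current at 0.4 V. A severalfold increase is a reasonable rough expectation, depending on label loading and TCEP supply. Subtract the blank, since the mediator gives current even without antigen.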